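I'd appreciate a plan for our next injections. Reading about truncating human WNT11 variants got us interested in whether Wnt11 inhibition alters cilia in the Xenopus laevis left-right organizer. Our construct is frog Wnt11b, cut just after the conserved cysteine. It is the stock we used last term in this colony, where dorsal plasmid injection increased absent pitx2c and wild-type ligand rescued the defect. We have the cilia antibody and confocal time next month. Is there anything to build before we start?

You can start with the construct you have. The cut site becomes a concern when a dominant-negative design is copied into another ortholog, or when a new truncating variant needs interpreting. An aligned endpoint may then give a scarce, weak protein, and neighboring stops need comparing. You are using the same frog construct in the system where you have already shown inhibition and rescue, so an endpoint screen is unnecessary.

1. Prepare the existing plasmid and check its identity and concentration as usual. Keep last term's dose and dorsal injection site. The later, lower expression from plasmid helps preserve the organizer you want to image.

2. Divide each clutch among uninjected, control-plasmid, inhibitor and inhibitor-plus-wild-type groups. Balance total DNA across injected groups, and include a lineage tracer to confirm targeting.

3. Fix some embryos at the neurula stage when the organizer is ciliated. Match them by developmental stage, dissect the gastrocoel roof plates, and stain cilia and cell borders. Record how many are too malformed to assess in each group.

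4. Image with constant settings. Have someone unaware of the treatments measure cilium length, position and the fraction of ciliated cells.

5. Raise the remaining siblings for pitx2c staining, and score left, right, bilateral and absent separately. The familiar rise in absence will confirm that the day's injections worked.

6. Use an initial clutch to estimate variability in the cilia measurements, set embryo numbers accordingly, and repeat across independent clutches. Treat the embryo as the unit of analysis and account for clutch, since cilia within one embryo are not independent.

A cilia change that appears with the inhibitor and recedes with wild-type ligand supports a specific effect of blocking Wnt11 signaling. Report it as a finding about the frog pathway, which is the question your reagent is already suited to answer.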